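Rounded cells and a few small, dim fibres are what you get from transfecting muscle precursors in suspension with the polymer GenJet. The same reagent works on an attached layer. Detachment plus concentrated polymer is possibly too much for them.

Similarly, an hour of high-dose cycloheximide, intended to hold ribosomes in place, can weaken the signal from a protein associated with them, probably by triggering a stress response. In both methods, a step meant to help the experiment appears to impair the cells.

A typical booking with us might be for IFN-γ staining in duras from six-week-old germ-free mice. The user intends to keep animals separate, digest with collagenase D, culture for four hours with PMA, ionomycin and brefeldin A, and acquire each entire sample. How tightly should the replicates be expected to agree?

Here again, rough preparation precedes a demand on living cells, which tends to depress survival and output. Digestion takes the place of detachment or prolonged drug exposure, although the mechanisms may differ. Expect few survivors and scattered percentages, easily misread as variation between mice. A 10% frequency has a counting error of three points with 100 cells, against one point with 900.

We recommend stimulating dura while it is still whole, which one laboratory reports gives substantially better viability. Unlike the cycloheximide problem, this calls for no reduction in dose. Use 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Afterwards, digest for 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Check live CD4+ counts under both orders in a few matched duras before committing your cohort.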